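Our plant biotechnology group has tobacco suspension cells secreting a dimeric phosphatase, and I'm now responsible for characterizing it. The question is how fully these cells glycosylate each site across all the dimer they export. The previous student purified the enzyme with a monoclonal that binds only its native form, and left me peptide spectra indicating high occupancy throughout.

Those spectra describe only the dimers that the monoclonal accepted. Such selection can add twenty-odd percentage points to occupancy, sometimes more, even well away from the binding surface. Whether it does so for this enzyme is untested. I'll tag the phosphatase, grow two independent cultures, and purify half of each by antibody and half by tag, followed by size exclusion to isolate dimer. After identical analysis, I'll compare glycosylated signal over total signal, site by site, against culture variation. The tag-purified dimer supplies the answer I report.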